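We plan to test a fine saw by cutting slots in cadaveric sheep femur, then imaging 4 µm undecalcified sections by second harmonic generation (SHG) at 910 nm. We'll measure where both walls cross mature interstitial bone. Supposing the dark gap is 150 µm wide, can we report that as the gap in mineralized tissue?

Best answer: You're locating mineral with a signal from collagen, which misleads whenever one extends beyond the other. That happens on forming lamellar surfaces. There, deep unmineralized osteoid outshines mature bone despite having fewer fibrils, possibly because mineral weakens the signal, and the SHG edge lies roughly 8 µm beyond the mineral.

That error needs an unmineralized lining, though. Your walls will be cut after death through bone that has already mineralized, and no cells will coat them with osteoid. Collagen and mineral both end where the blade passed. So yes, measure perpendicularly from one SHG edge to the other, and report that as the gap in mineralized tissue.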